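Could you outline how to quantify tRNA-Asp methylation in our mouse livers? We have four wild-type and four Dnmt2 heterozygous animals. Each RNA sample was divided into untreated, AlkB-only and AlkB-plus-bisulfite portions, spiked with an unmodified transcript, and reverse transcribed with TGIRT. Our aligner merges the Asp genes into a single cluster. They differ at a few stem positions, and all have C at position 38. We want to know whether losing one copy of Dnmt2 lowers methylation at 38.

A hasty result would count every unconverted C as methylated and treat thousands of reads as thousands of replicates. Conversion controls and a comparison between animals take care of both errors.

Merging genes causes a further problem when some expressed members encode U at the queried site, because a modified uridine such as acp3U in the D-loop can survive AlkB and be read as C. All your genes encode C38, so that source is absent and the ordinary pooled calculation is right.

1. Trim adapters and align the bisulfite reads to the cluster with a conversion-aware aligner. Keep reads that span position 38 with good base quality, using identical settings for all mice.

2. Measure conversion in each spike-in. Also inspect neighbouring cytosines in the tRNA itself, since folded RNA can convert less efficiently. Runs of retained C through stems, away from known sites, point to incomplete conversion. Apply one filter for such reads throughout.

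3. Look at position 38 in the untreated and AlkB-only libraries. It should read cleanly as C, since m5C does not disturb base pairing during copying.

4. Calculate C/(C+T) at 38 for each animal. The whole cluster carries cytosine there, so this directly estimates the conversion-resistant fraction. You need neither a dilution adjustment nor a split by gene.

5. Compare those values with the conversion background. Position 38 is an established m5C site and the known Dnmt2 target, so retention well above background can be reported as m5C.

6. Compare the genotypes with the mouse as the unit of replication. Plot all eight values and give the difference in means with a confidence interval. Confirm that conversion was similar in both groups, so that a chemistry difference is not mistaken for a genotype effect.

Report the outcome as m5C38 in the tRNA-Asp cluster, with coverage and conversion rates alongside.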